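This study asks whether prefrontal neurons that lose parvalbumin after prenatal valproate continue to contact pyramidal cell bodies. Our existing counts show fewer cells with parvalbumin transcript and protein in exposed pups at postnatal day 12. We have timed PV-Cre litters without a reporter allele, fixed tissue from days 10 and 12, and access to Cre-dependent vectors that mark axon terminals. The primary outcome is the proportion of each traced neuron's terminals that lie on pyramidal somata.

We will first stain for Cre protein in exposed and control cortex at day 10, the proposed injection age, to establish whose axons we can label. Cre can remain in neurons that recently lost parvalbumin, so the lack of a reporter allele need not exclude them. Adjacent sections will pair Cre with parvalbumin protein or transcript. Each pup's score will be its Cre-positive, parvalbumin-negative count divided by its whole Cre-positive count.

If exposure raises the score without reducing total Cre counts, we will inject a Cre-dependent herpes simplex vector on day 10 and collect on day 13. AAV would take weeks to peak. The duration of Cre retention is unknown, so any new injection age will need its own stain. If Cre is absent, we will inject earlier.

Neurons will be chosen for tracing regardless of parvalbumin and classified afterward. Accepting only parvalbumin-positive neurons would describe the unaffected cells and could falsely suggest normal wiring. Injected Cre-negative littermates will measure leak, while apoptosis staining and neuron totals will address death. We will not infer when an individual neuron lost its marker.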